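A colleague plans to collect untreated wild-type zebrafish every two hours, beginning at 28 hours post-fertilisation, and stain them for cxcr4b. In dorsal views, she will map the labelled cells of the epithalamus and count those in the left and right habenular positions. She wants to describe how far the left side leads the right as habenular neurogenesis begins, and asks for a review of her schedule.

The schedule suits the question. A 28-hour cxcr4b stain causes trouble when it is used to decide whether a mutation or treatment has spared the habenulae. Two patches next to the midline are visible at that age even in smoothened mutants, and reading them as habenulae gives false reassurance. Such questions call for cxcr4b at 36 hours, followed by brn3a at 48.

Her embryos are unmanipulated, and she is timing the first appearance of cells. There is no defect for the patches to conceal. The earliest recognisably habenular cells emerge on the left at about 28 hours, so sparse or absent labelling in her first sample is part of what she wants to record. Waiting until 36 hours, when both sides are well labelled, would miss the onset.

Her mapping already provides for counting cells by position, which lets her keep the bilateral patches out of the habenular totals. She needs no later confirmation stain for this purpose, and should start the series at 28 hours as planned.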